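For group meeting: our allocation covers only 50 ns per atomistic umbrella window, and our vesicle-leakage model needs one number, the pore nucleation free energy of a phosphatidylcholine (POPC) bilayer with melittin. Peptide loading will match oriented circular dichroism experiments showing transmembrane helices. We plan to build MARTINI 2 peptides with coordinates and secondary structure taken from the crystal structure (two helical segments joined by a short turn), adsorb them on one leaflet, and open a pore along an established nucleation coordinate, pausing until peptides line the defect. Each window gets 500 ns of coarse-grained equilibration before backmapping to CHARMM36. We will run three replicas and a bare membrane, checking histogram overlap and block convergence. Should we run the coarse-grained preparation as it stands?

The atomistic windows can relax local packing and water in 50 ns, but are unlikely to reorient a peptide across the bilayer. The free energy will therefore depend on whatever arrangement the coarse-grained stage supplies.

MARTINI 2 tends to overprice lipid pores, but the coordinate forces the defect open and CHARMM36 supplies the final energetics. Loading one leaflet creates stress, but also represents peptide added outside a vesicle, and lipids can cross once the defect opens. Pausing addresses slow peptide recruitment, although peptides can line a defect without spanning it.

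That distinction makes the secondary structure assignment important. In MARTINI 2, it fixes both the backbone's bonded terms and its bead types for the whole run. Labelling the central residues as a turn makes them more flexible and more polar than helical residues, and they cannot refold on entering the membrane. Melittin has a charged N-terminus and a strongly cationic C-terminus, so a permanent hinge would let it dip into the defect as a U, with both ends anchored in the original leaflet. That is a credible route to satisfying the lining criterion without producing the transmembrane helices seen by oriented circular dichroism. Matching the loading does not enforce that orientation.

Would the planned checks notice? A further 500 ns retains the same bias, and backmapping preserves the shape. All three replicas could share it, with good overlap and stable blocks, while the bare membrane says nothing about peptide conformation. The result could be a precise free energy for the wrong pore, although some groups see this hinge artefact and others do not.

A continuous helix is also an approximation, but it better fits the experimental state, and CHARMM36 can restore a local proline kink much more readily than it can carry a charged terminus across the membrane.

I recommend changing the preparation to assign one continuous helix through the central turn. Before backmapping, confirm that the peptides lining the open pore have their termini at opposite leaflets.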